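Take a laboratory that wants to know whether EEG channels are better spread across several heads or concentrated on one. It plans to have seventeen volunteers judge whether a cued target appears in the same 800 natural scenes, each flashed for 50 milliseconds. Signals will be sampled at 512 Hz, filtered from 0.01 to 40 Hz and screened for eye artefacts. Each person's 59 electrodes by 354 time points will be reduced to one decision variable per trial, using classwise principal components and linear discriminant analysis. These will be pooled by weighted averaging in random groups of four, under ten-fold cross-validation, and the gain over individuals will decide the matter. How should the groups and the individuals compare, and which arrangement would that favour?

Let's start with what pooling does. Each person's decision variable contains a target signal plus noise, and much of that noise is independent between heads. Averaging four similar people could therefore as much as double the separation between target and non-target trials. As a rough illustration, an individual area under the ROC curve of 0.75 could rise to about 0.9. Everyone sees the same scenes, so difficult images will cause shared errors and we should expect somewhat less.

Now let's count what we gave each side. The individual has 59 electrodes, while the group has four times 59, or 236. We have changed both the number of heads and the number of channels, whereas our question is where to put a fixed number of channels. Reducing each person to one variable doesn't remove that difference, because each variable still draws on 59 electrodes, and cross-validation doesn't remove it either.

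Could the extra channels matter enough to change the decision? Scalp potentials are spatially blurred, so neighbouring electrodes are highly redundant, and 236 on one head would probably add little. That makes us expect extra heads to supply most of the gain. But spreading 59 channels leaves only about 15 per person, and this design never measures what that thinning costs. With ideal pooling, each person would need to keep more than half their original separation, and with shared errors they would need more. That is plausible, but it is the very trade-off we set out to test.

So the groups should clearly beat the individuals, but that gain alone favours neither arrangement. We can settle it with the same recordings by comparing one person with 56 electrodes, two with 28 each and four with 14 each. We would use evenly distributed montages, refit the whole pipeline and pooling weights within the training folds, and test on identical trials. Spreading will probably still win, by a smaller margin, but only that matched comparison would show it.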